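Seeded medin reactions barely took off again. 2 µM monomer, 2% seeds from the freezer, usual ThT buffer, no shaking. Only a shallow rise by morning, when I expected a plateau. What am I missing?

I'd suspect the frozen seeds first. Freezing can clump fibrils and reduce their activity, and 2% is only 40 nM in monomer equivalents. Sonicate them just before use, or make a fresh batch.

Next comes monomer loss, since at 2 µM adsorption can remove much of your medin. Use freshly size-excluded monomer, check its concentration and use non-binding plates. ThT could also interfere if your usual buffer puts it in large excess.

On one plate, compare your current seeds, sonicated seeds and fresh sonicated seeds, each at 2 and 10 µM monomer, with unseeded controls and duplicates given ThT only at the end. Whichever change restores the signal points to the cause. If only 10 µM works, growth at 2 µM may simply be slow, so use 10% seeds or allow 48 hours.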